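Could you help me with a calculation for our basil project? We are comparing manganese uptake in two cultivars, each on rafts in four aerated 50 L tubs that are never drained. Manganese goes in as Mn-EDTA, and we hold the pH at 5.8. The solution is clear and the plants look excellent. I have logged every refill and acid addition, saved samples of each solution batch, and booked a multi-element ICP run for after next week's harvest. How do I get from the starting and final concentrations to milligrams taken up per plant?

Add plant samples to that ICP run, because your uptake figure needs to come from the basil itself. In closed systems, anywhere from none to over half of the manganese that leaves the solution is not found in the plants. Subtracting what remains from what you supplied could therefore overstate uptake twofold or more. Large gaps can occur even with EDTA, pH 5.8, clear solution and other nutrients that balance.

Do the following for each tub.

1. Analyze your saved solutions and the acid. Multiply each concentration by the volume added, and sum these to get total input.
2. At harvest, measure the remaining solution's volume and concentration.
3. Divide the plants into young leaves, mature leaves, stems and roots, plus any flowers. Dry, weigh and analyze each part. Mature leaves can be several times richer in manganese than young ones, so shoot tips alone would understate uptake.
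4. Calculate uptake (mg) as the sum of dry mass (kg) × concentration (mg/kg) across the parts. Divide by the number of plants for your cultivar comparison.
5. Using whole-tub amounts, calculate recovery = (uptake + final concentration × final volume) / total input, for manganese and several other elements.

If most elements recover 90 to 110% and manganese falls short, report the difference as unaccounted for. Do not assign it to the roots, which you have already counted. Precipitation and microbial oxidation are plausible but unconfirmed causes, and analyzing an acid rinse of the tubs could help locate the loss. If all elements deviate together, check volumes and drying. If one exceeds 110%, check for an excess in the fresh solution.

Should tissue analysis prove impossible, report depletion as an upper bound on uptake and apply no fixed discount. Two upper bounds will not establish which cultivar took up more.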